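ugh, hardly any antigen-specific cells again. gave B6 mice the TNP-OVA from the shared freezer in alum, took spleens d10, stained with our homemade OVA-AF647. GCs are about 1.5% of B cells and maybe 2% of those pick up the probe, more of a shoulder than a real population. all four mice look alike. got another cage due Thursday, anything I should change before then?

My best bet is a mismatch between immunogen and probe. Heavy conjugation gives hapten-specific B cells an avidity advantage that can crowd OVA-specific cells out of the GC, and may also mask OVA epitopes, so your probe misses most responders. Check the vial's TNP:OVA ratio. GCs at 1.5% are reasonable for this immunization.

For Thursday, keep TNP-OVA and stain with TNP-PE or fluorescent TNP-BSA, which only needs to arrive by harvest. If any model antigen will do, I'd switch to NP-KLH or NP-CGG, 50 to 100 µg in alum i.p., and stain with NP-PE on days 10 to 14. If you need OVA-specific cells, use unconjugated OVA, though it's weak in alum and benefits from a boost. If you need both populations, pilot a lighter conjugate and stain for both. About 3 to 9 haptens per OVA suits NP, though TNP may differ.

The next suspect is the probe, since overlabeling or the wrong concentration can also give a shoulder. Aim for two to four dyes per OVA, remove free dye, and titrate from about 0.1 to 2 µg/ml. Real binding should disappear after preincubation with 100-fold excess unlabeled OVA, and using OVA in two colors helps resolve rare cells.

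If you saved serum, run an IgG1 ELISA on TNP-BSA versus plain OVA. Strong anti-TNP with little anti-OVA supports the mismatch, while strong anti-OVA points to the probe. If both are weak, replace the freezer stock and mix fresh antigen with alum for 30 minutes before injecting.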